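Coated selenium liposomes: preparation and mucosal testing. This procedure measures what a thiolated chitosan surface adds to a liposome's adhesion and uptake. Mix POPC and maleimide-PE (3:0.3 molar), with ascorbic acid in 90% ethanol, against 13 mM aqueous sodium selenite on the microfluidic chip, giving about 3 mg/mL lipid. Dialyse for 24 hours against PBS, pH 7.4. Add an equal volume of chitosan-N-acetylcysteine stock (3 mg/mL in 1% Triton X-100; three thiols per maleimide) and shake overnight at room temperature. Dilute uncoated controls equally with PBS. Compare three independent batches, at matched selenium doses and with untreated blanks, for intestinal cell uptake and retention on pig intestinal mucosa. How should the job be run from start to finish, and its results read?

On the chip, ascorbate reduces selenite to elemental selenium as the vesicles form. Dialysis removes ethanol and residual selenite but retains selenium particles, whether encapsulated or not, so doses need measuring afterwards.

Coupling polymer to the surface could perturb the bilayer, but that is minor beside the effect of its solvent. Equal volumes give 0.5% Triton X-100, roughly 8 mM, against roughly 2 mM lipid. That is about thirty times the critical micelle concentration and four detergent molecules per lipid, enough to dissolve POPC vesicles. Nothing subsequently removes it.

The coated sample will therefore consist largely of mixed micelles, polymer-lipid conjugates, free polymer and released selenium, while the controls remain liposomes. Even after considerable dilution, Triton can permeabilise cells and disturb mucosa. Matching selenium doses and subtracting untreated blanks corrects none of this.

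As written, the comparison cannot measure what the coating adds. Prepare the chitosan-N-acetylcysteine without detergent, in dilute acetate, and couple near pH 6, where it stays soluble, giving controls the same buffer and shaking. Adding Triton to the controls would only dissolve them too. Remove free polymer and unencapsulated selenium from the preparations, for example on a density gradient, treating both arms alike. Confirm intact, coated vesicles by size, zeta potential and cryo-electron microscopy or retention of an entrapped dye. Then assay selenium, match doses, and measure blank-corrected cell-associated selenium alongside viability, and the fraction retained on rinsed mucosa. Differences across the three batches can then be attributed to the coating, although cell-associated selenium includes surface-bound material unless that is stripped.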